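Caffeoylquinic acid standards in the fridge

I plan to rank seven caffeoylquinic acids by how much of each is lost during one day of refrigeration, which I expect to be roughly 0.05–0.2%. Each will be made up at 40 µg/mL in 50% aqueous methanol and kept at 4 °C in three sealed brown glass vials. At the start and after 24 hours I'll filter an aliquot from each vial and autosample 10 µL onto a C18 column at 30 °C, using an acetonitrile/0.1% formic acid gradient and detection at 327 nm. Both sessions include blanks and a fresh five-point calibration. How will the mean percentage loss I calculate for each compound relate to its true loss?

HPLC measures loss as the difference between two concentrations, each carrying error from filtration, injection, integration and calibration. Injection repeatability alone is typically around 0.2–1%, and separate calibrations can easily disagree by roughly 1%. Averaging three vials reduces random scatter by only about 1.7-fold and leaves the calibration offset untouched.

Your expected losses are well below that uncertainty, and the differences between compounds are smaller still. Each calculated mean will therefore mostly reflect measurement error, some may show apparent gains, and the ranking will be essentially arbitrary. Store the solutions for weeks to months, until losses reach several percent, and compare rates across several time points using a stable internal standard.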